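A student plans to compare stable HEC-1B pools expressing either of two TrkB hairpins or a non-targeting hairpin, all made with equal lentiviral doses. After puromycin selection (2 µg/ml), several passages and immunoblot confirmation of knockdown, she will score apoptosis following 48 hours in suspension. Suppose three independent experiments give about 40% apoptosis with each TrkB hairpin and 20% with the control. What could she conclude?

Apoptosis after loss of attachment measures anoikis, and both TrkB hairpins roughly double it. Could lentiviral toxicity have made the cells fragile regardless of TrkB? To explain the difference, it would have to affect the knockdown pools more than the control. Yet the control received the same viral dose and puromycin selection and also expresses a hairpin, and acute transduction stress will have faded over several passages. Any lingering burden is shared and cannot reasonably account for a gap of 20 percentage points.

Agreement between two different hairpins makes a sequence-specific off-target effect unlikely, while using pools averages out integration-site effects. The immunoblot confirms that the protein fell, and the result repeats across three experiments.

She can conclude that TrkB knockdown increases apoptosis in suspended HEC-1B cells, from about 20% to 40% at 48 hours, supporting a role for TrkB in this line's resistance to anoikis.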